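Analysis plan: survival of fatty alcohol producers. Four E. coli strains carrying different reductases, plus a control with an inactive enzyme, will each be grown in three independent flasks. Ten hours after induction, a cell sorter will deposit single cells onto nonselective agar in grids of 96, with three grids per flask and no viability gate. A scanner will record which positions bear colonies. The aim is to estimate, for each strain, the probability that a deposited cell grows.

**Outcome.** We will divide the number of positions occupied at plateau by the number of cells deposited. Sorting fixes the denominator, but an empty position may hold a stressed cell that needs days to resume growth. Because this delay can vary with the enzyme, a single next-morning scan could place the best survivor last.

**Schedule.** Grids will spend one night at 37°C and then remain at room temperature in a humid box, alongside blank plates. We will scan daily for at least five days, logging when each position first shows growth. Scanning ends after two successive days with no newly occupied positions in any strain. The five-day allowance is unverified for these constructs and will be extended as needed.

**Comparison.** Strains will be compared on final fractions, with flasks as replicates. Time to plateau will be a separate outcome, since slow recovery can accompany either high or low survival.

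**Checks.** The control should fill most positions, and blanks should remain empty. First scans will support comparisons only if their ratios to final counts are similar across strains.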